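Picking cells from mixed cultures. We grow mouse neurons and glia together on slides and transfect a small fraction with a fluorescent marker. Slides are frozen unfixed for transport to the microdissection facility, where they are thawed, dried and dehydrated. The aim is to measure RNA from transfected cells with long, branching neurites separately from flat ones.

1. Transfect a direct multipass transmembrane fusion, such as eNpHR3.0-YFP or mCherry-TRPV2. Freezing and thawing damage membranes, so free fluorophores are lost, whereas anchored ones keep tracing the cell.
2. Take a spare unfixed slide through drying, ethanol and xylene, and inspect its neurites. Support in cultures is qualitative, and fixed slides conceal the loss.
3. When shape is irrelevant, test your current tdTomato or EGFP before recloning, keeping slides frozen until rapid dehydration. This can preserve cell bodies in freshly embedded brain, but needs checking in cultures.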